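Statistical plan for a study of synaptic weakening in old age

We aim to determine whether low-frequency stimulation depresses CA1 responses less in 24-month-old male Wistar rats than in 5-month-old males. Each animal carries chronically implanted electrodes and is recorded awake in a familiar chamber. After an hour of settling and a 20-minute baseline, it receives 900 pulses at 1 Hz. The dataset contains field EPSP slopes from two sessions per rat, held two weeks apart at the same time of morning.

We will use a conventional comparison of baseline-normalised responses. For every session, percentage LTD will be 100 × (1 − slope 30–40 minutes after stimulation / baseline slope). Sessions with unstable baselines will be excluded under a rule fixed before the ages are revealed. A mixed model will include age and session number as fixed effects and rat as a random effect. We will report the age difference with its 95% confidence interval, and check that stimulus strength and behavioural state were comparable.

We considered whether a longer wait before induction was needed. That concern arises in acute slices, where LTD can take hours after cutting to reach its full size and aged tissue gets there later. In that preparation, capacity is best compared at about 5–7 hours, once both groups have plateaued. Our recordings come from awake animals with implanted electrodes, so there is no recovery from slicing to wait out. The one-hour settling period will stand, and any supported difference will be read as an age difference in the response to this protocol.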